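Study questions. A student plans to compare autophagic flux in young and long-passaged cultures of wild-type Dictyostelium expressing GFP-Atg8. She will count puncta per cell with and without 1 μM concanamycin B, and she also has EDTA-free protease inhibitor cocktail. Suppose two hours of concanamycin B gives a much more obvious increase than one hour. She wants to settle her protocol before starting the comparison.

**Why not simply choose two hours?** It clearly blocks flux, but also mildly changes puncta in the Dictyostelium atg1 knockout. That strain cannot form autophagosomes, so its response is not canonical flux.

**What should she pilot?** She should test several times in wild type and that knockout, both carrying GFP-Atg8, comparing drug-minus-vehicle changes across independent repeats. She wants measurable wild-type accumulation before the knockout responds.

**Where should she begin?** Although 1.5 hours isn't guaranteed to spare the knockout, it is a workable compromise. She should begin there, or with one hour of cocktail at 2.5 times the recommended concentration.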